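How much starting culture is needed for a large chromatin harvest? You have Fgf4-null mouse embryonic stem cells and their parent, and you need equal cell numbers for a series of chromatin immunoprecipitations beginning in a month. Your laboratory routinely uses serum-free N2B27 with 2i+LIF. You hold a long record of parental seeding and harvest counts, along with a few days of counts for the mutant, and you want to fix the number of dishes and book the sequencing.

A quick estimate from those counts could greatly overstate the mutant harvest. Fgf4-null cells can lose much of their proliferation rate over long-term culture in serum-free 2i+LIF. The presence of a MEK inhibitor does not make the two lines equivalent, and early counts can miss the decline. The error also compounds, since half the expected expansion per passage leaves an eighth of the cells after three passages.

1. Put the mutant on fibronectin in 2i+LIF with 10% fetal bovine serum from the beginning. This step matters most. Keep PD0325901 at 1 µM, CHIR99021 at 3 µM and LIF at 10 ng/ml. Parental stocks need no serum.

2. Count at every passage, as growth may remain below the parental rate. Calculate F as cells harvested divided by cells seeded. For an interval t, doubling time is t × ln(2)/ln(F). Never dilute beyond 1:F.

3. Use recent values of F to size the expansion. For N cells in k passages, start with at least N/F^k.

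4. Change to serum-free 2i+LIF at least one day before fixation, because serum signals can obscure those the cells generate. Consider taking a parental control through the same serum exposure and withdrawal.

5. If serum is ruled out for the experimental cultures, allow for much smaller harvests, gentler splits and longer intervals. Freeze vials early, keep the serum-free stretch short and hold a reserve in serum. Test recombinant FGF4 before depending on it for growth.

6. Plot cumulative population doublings for both lines throughout. If the mutant curve flattens, compare sister cultures with and without serum, preferably in independent clones, before discarding the clone.

The cause is unknown, and the observation comes from subclones of one background in one laboratory. Your own counts must establish when any slowing starts and how large it is.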